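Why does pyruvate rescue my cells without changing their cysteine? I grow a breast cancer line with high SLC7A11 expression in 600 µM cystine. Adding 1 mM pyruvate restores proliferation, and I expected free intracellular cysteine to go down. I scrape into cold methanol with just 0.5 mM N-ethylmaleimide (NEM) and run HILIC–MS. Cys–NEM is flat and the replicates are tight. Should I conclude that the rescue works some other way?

Flat readings like yours arise when NEM traps free cysteine and the cysteine–pyruvate adduct, 2MTDC, dissociates to replace it. You end up measuring both pools, even at 0.5 mM.

Leave NEM out and follow 1DC and 3GC instead. Living cells make these irreversibly from cysteine and triose phosphates. Identify both at [M+H]⁺ 194.0482 with labelled standards, then compare standard-normalised areas at matched cell volume. Less of each, more 2MTDC and your unchanged Cys–NEM together suggest sequestration, provided precursors and export have not shifted. This is indirect, lightly tested evidence, so check that erastin lowers both.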